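A hasty reader would assume that the two best guides make the best pair. In yeast, nicking DNA on both sides of a repeated gene adds copies. Yet two strong nicks can add fewer than a strong and a moderate one, possibly because simultaneous breaks obstruct repair.

Similarly, lung organoids acquire strong markers of gas-exchanging cells when growth signals are withdrawn and an inhibitor is added. For unknown reasons, they can also become hard to separate into live cells. Both cases share a pattern: maximum pressure can reduce the usable product.

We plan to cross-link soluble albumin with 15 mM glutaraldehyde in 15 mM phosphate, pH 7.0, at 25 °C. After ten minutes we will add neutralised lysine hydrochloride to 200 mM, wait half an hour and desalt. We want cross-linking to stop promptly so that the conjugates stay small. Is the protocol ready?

Not quite, because it too picks a high setting without trying a moderate one.

| | Hardest push | What can suffer |
|---|---|---|
| Yeast | Two strong nicks | Copy gain |
| Organoids | Withdrawal plus inhibitor | Live yield |
| Quench | 200 mM lysine | Stopping speed |

The conjugates could therefore grow larger than intended.

The chemistry has to be learned separately. Lysine hydrochloride brings salt, which appears to slow its reaction with glutaraldehyde. In this buffer, colour forms fastest near 50 mM, and more slowly at 200 than at 20 mM.

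Test 20, 50, 100, 150 and 200 mM, with a salt control of 50 mM plus 150 mM NaCl. Read clear solutions at 437 nm every five minutes for half an hour, and judge 24-hour conversion separately. Choose on early progress, then confirm by conjugate size, since colour is indirect.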